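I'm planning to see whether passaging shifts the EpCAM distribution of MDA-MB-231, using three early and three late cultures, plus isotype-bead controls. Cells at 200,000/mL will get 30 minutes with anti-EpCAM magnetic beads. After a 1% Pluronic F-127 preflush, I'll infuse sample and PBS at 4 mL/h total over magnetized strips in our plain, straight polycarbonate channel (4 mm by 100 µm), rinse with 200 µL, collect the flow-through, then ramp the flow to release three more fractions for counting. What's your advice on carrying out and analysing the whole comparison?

I'd go ahead, running early and late cultures in pairs and comparing their proportions across the four fractions, with each culture as one replicate.

My first thought is that MDA-MB-231 carries little EpCAM, so much of each sample will probably flow straight through. That still counts as data, and your isotype beads will show how much retention is specific. If both groups sit at isotype level, report them as below detection, since you couldn't see a decrease from there.

What about cells entering at different heights in a plain channel? That could let some labelled cells escape, but both groups face it equally, and release happens from the floor wherever a cell entered.

I'd match confluence, detachment, bead-to-cell ratio and flow steps, keep the suspension mixed, and alternate the running order. Count the input too, to check recovery.

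Then I'd plot all four proportions beside their isotype values and compare one preselected summary, such as isotype-corrected percentage retained, with a confidence interval. Three cultures per group will only resolve a fairly large shift.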